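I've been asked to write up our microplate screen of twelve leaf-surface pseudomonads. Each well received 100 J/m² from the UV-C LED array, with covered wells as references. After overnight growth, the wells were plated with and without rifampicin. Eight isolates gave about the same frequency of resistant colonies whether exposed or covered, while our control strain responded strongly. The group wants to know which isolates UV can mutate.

These counts come from cells that survived and regrew, so heavy killing could hide induction while leaving the wells turbid. Our control may just be more tolerant. Even strains with several Pol V operons can be UV-sensitive, so I'll mark the eight "inconclusive; lower doses not tested". I'll expose independent cultures to 0, 2, 5, 10, 20 and 100 J/m² at equal depth and density, measure survival immediately, and regrow in darkness. Then I'll divide each dose's median mutant frequency by the unexposed median. No best dose is established, so I'll go lower if killing stays heavy.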